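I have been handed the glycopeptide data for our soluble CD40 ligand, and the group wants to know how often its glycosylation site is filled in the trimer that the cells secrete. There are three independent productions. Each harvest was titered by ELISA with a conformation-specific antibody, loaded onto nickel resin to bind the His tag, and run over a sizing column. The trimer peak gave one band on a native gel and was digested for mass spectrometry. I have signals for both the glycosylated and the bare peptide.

Does this material represent the secreted trimer? I would doubt it if a conformation- or glycan-dependent antibody had done the purifying. Such antibodies select a subpopulation and can inflate occupancy by around 20 percentage points or more, even far from the epitope. Our antibody only measured the titer, though. The protein in the digest came through tag capture and size exclusion, which suits the question. I will divide the glycosylated signal by the sum of the glycosylated and bare signals, then report the mean and spread of the three productions.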